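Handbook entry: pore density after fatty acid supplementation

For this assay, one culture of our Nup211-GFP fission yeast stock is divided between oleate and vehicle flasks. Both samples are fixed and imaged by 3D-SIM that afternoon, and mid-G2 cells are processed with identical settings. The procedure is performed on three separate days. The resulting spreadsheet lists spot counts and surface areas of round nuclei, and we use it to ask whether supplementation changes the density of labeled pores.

1. Check the strain record. Separate baselines are needed when samples carry different tagged nucleoporins, because counts depend on the marker. Both flasks here come from one stock, so compare them directly, without extra strains or a conversion factor.
2. Divide counts by surface area, since bigger nuclei hold more pores.
3. Divide each density by that afternoon's vehicle mean, which allows for variation between days.
4. Report the three mean ratios and their spread. Read a consistent shift as an effect of supplementation on detected pore density.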